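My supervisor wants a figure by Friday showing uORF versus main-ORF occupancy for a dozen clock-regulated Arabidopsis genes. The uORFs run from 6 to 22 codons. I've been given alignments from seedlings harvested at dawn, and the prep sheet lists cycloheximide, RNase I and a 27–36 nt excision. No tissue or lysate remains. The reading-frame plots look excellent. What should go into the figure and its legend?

Clean frame plots can't tell me what stayed in the gel. Empty-A-site ribosomes leave roughly 21–25 nt fragments despite cycloheximide, and those are gone, along with any disomes. Short fragments can favor the region near starts, with stops and leaders also implicated by a single lab. My tiny uORFs therefore probably lost proportionally more than their main ORFs.

To correct that, I'd multiply each ratio by the main ORF's long-footprint fraction over the uORF's. These files can't supply either fraction. Nor can I guess, because labs see different patterns, with short reads usually scarce but sometimes near half.

So I'll plot the per-codon ratios as measured. The legend will read: "Ratios use 27–36 nt footprints. True relative uORF occupancy is probably higher, although the difference may be small."

Masking start and stop peaks wouldn't remove an early-codon bias. I'll add a panel comparing each uORF with the same number of opening codons of its main ORF, marked as an unvalidated sensitivity check. At the next harvest, I'll collect 20–38 nt and see whether including short reads shifts our ratios.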